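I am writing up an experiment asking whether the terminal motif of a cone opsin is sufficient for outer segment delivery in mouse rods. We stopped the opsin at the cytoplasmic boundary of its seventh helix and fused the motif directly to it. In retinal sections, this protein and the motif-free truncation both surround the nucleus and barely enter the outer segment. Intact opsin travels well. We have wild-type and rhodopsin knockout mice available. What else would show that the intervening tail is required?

The usual move is to put the intervening tail back and take rescue as proof that it is required. However, that also restores the basic residues beside helix 7. Losing those alone may unsettle the helix and hold the opsin in the endoplasmic reticulum (ER), even with a functional motif.

1. Mark the helix boundary and find the first native lysine or arginine beyond it. If your construct already includes its basic flank, pursue other folding or export faults.
2. Otherwise, make the decisive comparison: your two truncations, each with and without that residue. Delivery only with residue and motif together suggests that the junction concealed the motif's activity. Include a neutral substitute to ask whether charge or added length matters.
3. Return helix 8 and any lipid anchor in additional constructs, keeping their contributions distinguishable.
4. Label the amino terminus with a small epitope. A fluorescent protein at the truncated end might stabilize it and disguise retention.
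5. After background subtraction, divide outer segment signal by whole-rod signal and calculate one mean per mouse. Include intact opsin, an ER resident and an untargeted membrane protein. Expect roughly half of an untargeted protein to reach wild-type outer segments by default. A score well above the ER reference but below that level supports escape without demonstrating targeting.
6. Provided the opsin is glycosylated, test endoglycosidase H resistance, with PNGase F marking the fully deglycosylated band. Your ratio cannot separate ER from adjacent plasma membrane.
7. Repeat in the knockout with freshly measured references. Delivery can fall by more than half without endogenous rhodopsin.

This explanation comes from incomplete rescue in one receptor, with anchoring inferred from localization, so step 2 must establish whether it holds for yours. In the current draft, describe sufficiency as unresolved and identify the deleted basic residue as a possible cause.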